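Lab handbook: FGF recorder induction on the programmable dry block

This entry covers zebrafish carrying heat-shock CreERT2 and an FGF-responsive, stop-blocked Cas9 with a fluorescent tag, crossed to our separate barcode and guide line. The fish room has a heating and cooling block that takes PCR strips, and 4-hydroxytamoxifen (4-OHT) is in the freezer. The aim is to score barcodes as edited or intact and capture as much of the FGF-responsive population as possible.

The customary induction is one heat shock, or three far apart, and either can leave most barcodes untouched. Each shock apparently makes CreERT2 too briefly to unlock many cells, whatever equipment delivers it. Frequent mild pulses in constant drug can lift editing from around a fifth to around four-fifths with little change in survival. Step 4 matters most.

1. Heat embryos to 37°C for 35 minutes at 8 hours post-fertilization (hpf) to provide the first supply of CreERT2.
2. Keep them overnight at 28.5°C in 10 µM 4-OHT, because the enzyme needs the drug to act.
3. At 24 hpf, load one barcode carrier per PCR tube in 100 µl of embryo medium with 10 µM 4-OHT. Small volumes change temperature quickly, but verify this with a probe in a spare tube.
4. Run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, so that locked cells get repeated chances to recombine. Disable any heated lid to avoid overheating.
5. Exchange the drug after the fourth cycle to keep it fresh.
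6. Around 48 hpf, give four hours in dishes of 10 µM 4-OHT at 28.5°C so remaining enzyme can act. Wash, keep fluorescent embryos and note when the signal fades, since that estimates the recording window.
7. Amplify and sequence head barcodes on day three. Once-shocked siblings show the gain, and siblings cycled without drug should be unedited. For specificity, block FGF throughout induction, as a short block may not lower editing.
8. Keep short amplicons and report the unmappable fraction, because cycling enlarges deletions. Expect to lose about a fifth from mapping.
9. Track survival through day six before scaling up. The schedule has little validation and needs confirming with this line and block.

Do not treat shared edits as proof of a clone, since they can arise independently. If you need sparse marking or smaller deletions, give just one pulse.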